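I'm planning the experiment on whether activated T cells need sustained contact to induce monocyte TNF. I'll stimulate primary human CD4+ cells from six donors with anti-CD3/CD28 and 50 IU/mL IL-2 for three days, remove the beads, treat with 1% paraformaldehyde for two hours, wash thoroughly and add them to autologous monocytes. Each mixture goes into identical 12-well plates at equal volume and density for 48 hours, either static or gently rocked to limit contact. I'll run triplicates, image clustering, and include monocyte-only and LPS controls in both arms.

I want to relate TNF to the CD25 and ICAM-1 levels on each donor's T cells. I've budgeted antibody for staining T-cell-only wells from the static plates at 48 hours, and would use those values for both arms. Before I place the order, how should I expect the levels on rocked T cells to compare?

Your T cells will be dead before they ever reach the rocker. Two hours in 1% paraformaldehyde crosslinks their proteins and stops synthesis, trafficking and signalling. In live cultures, clustering and shared IL-2 could well change CD25 and ICAM-1, but here the antibody will be binding whatever was on the surface at the end of the three-day stimulation. Since each donor's fixed preparation feeds both arms, I would expect the levels to be the same.

For the arms to differ, something would have to remove or mask that protein after fixation. Gentle rocking is very unlikely to strip crosslinked molecules from a membrane, and the cells can no longer actively shed or internalize them. Any slow deterioration in warm medium should be similar in both sets of plates. Monocytes may engulf some T cells, perhaps more in static wells, but that is a consequence of the contact you are manipulating. It does not change what each donor's cells offered at the outset, which is the quantity you want to relate to TNF.

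Staining the mixed wells could actually give you a misleading difference. Activated monocytes raise their own ICAM-1 and can express CD25, so a monocyte stuck to a T cell could pass for a brighter T cell, especially in the arm with more clusters. Your T-cell-only wells avoid that.

The step that could affect the staining is the fixation itself. Crosslinking can hide an epitope and raise autofluorescence, so a poorly suited antibody might make a strongly activated donor look dim. That would apply equally to both arms, but it could flatten the differences among your six donors. When choosing the antibodies, pick clones that recognize their targets on cells already fixed with paraformaldehyde.

I am confident that staining a rocked set would only measure the same material twice. Place the order for the amount you budgeted, and use each donor's static values for both arms.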